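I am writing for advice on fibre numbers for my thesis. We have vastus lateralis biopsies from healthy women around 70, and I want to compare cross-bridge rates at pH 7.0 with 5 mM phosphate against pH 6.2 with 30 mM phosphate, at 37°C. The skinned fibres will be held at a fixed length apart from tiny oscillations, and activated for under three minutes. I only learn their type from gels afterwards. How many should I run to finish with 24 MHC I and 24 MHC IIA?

Most people would start from reports that fast fibres deteriorate above 15–25°C, assume most will fail, and either multiply their numbers or cool the bath. That fragility seems to depend on attachment and movement, however, and cooling can reverse the IIA response you want to measure.

Fix both ends with glutaraldehyde and attach fresh T-clips over the fixed parts. Give one maximal activation at 15°C, relax, restore sarcomere length to 2.65 µm, and warm in relaxing solution. Keep the amplitude at 0.05% of fibre length. Your solutions should contain 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.

With all of that in place, expect to exclude around 5% of either type. Your limiting type will probably be MHC I, at roughly 35% of what you pick. Run 24/(0.95 × 0.35), which rounds up to 73 fibres, or 78 to cover 12% exclusions. You should have IIA fibres to spare.

These expectations rest on limited work in practised hands, so track your own gels and breakages. Drop fibres with poor fits or more than 10% tension loss. If you are dropping well over 12%, examine your mounting before changing temperature.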